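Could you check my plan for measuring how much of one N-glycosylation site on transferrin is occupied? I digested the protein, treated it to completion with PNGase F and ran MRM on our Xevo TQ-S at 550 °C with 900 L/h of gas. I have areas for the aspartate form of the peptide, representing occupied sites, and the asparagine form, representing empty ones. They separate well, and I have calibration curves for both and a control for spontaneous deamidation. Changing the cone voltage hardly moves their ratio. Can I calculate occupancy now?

A hasty verdict would wrongly blame your hot source for the empty sites. Source damage is a concern when glycans enter the spray attached to peptides. Heat, gas and, more weakly, capillary voltage can then remove sugars despite a flat cone response, and need optimizing together. Your PNGase F removed the glycans before injection, so occupancy is already recorded in the peptide itself. Keep your settings and go ahead. Convert both areas to amounts, reassign the background deamidation to the asparagine form, and report occupancy as 100 × Asp/(Asp + Asn).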